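Dear colleague,

A gap of three nucleotides can be enough to defeat one RNA editor. It erases a methyl mark when its guide covers the site, whereas a related editor reportedly reaches thousands of bases. Its shortened enzyme possibly holds RNA less well. Anyone borrowing the relative's design rules could choose only useless guides.

I mention it because shared components make a rule look portable, when its numbers may describe just the system that supplied them. Now to your proposal.

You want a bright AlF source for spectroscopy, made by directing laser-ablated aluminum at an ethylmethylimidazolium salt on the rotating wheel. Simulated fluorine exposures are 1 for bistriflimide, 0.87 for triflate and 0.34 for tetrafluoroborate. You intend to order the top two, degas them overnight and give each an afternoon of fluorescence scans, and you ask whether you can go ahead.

Your shortlist treats AlF yield per exposed fluorine as the guide designer treats reach, as something common to the whole family. It makes every anion a version of bistriflimide with more or less fluorine showing. The analogy can't say which candidates are misjudged, but their yields are known, and you would be buying the dimmest while discarding perhaps the brightest.

Triflate delivers only about 0.07 of bistriflimide's signal despite its similar CF₃ groups. It may capture aluminum, though that is unproven. Tetrafluoroborate delivers about 1.2. No modest correction to exposure covers both, so choose by each anion's measured response.

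Order tetrafluoroborate and bistriflimide. Since the evidence comes from a single apparatus, compare them on ours, alternating at identical fluence. Integrate over ablation–probe delay, stopping before wall-scattered AlF returns, and keep whichever is brighter.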